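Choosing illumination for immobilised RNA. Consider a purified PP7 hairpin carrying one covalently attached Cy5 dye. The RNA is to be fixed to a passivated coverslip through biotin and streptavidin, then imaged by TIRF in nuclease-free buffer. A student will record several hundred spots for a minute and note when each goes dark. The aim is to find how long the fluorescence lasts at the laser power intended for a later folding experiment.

The interpretation of a disappearing spot depends on how the fluorophore is held there. When it rides on a reversibly bound protein, the protein can simply leave. Tandem PP7 coat protein, for example, remains only seconds on a single loop of anchored mRNA in U-2 OS cells, despite nanomolar affinity. Such experiments need fast frames, a laser power series and a weaker loop before signal loss is assigned to dissociation.

Here the dye is covalently joined to the RNA, and the surface attachment is effectively permanent over a minute. There is no coat protein to depart. Sudden darkness is therefore properly read as bleaching or blinking, and a weaker hairpin would add nothing.

Proceed with the ordinary photostability measurement. Extract a background-corrected trace for each spot. Treat dark intervals followed by recovery as blinks, and a final drop as bleaching. Plot the fraction not yet bleached against illumination time, retaining spots that outlast the movie as survivors. If the curve is exponential, fit S(t) = exp(−t/τ). Use τ to choose the recording length for the folding experiment at that power.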